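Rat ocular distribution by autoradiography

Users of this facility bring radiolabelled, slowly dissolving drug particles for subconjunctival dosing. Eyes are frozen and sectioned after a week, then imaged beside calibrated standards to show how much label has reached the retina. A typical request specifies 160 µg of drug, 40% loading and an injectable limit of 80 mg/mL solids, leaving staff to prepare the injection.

1. Use the smallest reproducible volume. Flooding the sclera looks like a way to strengthen the image, but a concentrated deposit can put several times more drug in the retina. Wider spread may hasten loss through conjunctival circulation and lymphatics.

2. Divide the dose by loading fraction times maximum solids concentration to find the lower bound. The typical request needs 5 µL.

3. Count trial ejections in a scintillation counter, because settled particles and dead space can leave the animal underdosed.

4. Deposit posteriorly, near the target, and write down any reflux so that leaks can be traced.

5. Validate each new formulation against 100 µL, adding only saline, since this practice rests on little evidence. Expose plates long enough to quantify a signal up to twentyfold weaker.

6. Confirm retinal readings by chemical assay of dissected tissue, because label includes metabolites and the adjacent choroid can be much brighter.

7. Measure the depot early and late. Label missing from the outset suggests a delivery fault, while quicker disappearance supports the clearance explanation.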